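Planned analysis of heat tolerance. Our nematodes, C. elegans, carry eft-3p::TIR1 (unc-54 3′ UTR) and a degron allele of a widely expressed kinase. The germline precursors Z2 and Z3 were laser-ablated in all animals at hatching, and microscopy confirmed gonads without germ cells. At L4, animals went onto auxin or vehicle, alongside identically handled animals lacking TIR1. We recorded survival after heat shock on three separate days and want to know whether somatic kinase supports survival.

We will compare survival between auxin and vehicle groups, accounting for day and using animals without TIR1 to estimate auxin's own effect. In intact worms, eft-3p::TIR1 can also remove germline protein, obscuring where it acts. That finding varies between laboratories and should be checked by germ cell imaging in any intact-animal follow-up. Here, all germ cells were eliminated before treatment, so auxin can only deplete somatic kinase. No additional drivers are needed. A TIR1-dependent drop in survival will be reported as a somatic requirement in germline-ablated animals.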